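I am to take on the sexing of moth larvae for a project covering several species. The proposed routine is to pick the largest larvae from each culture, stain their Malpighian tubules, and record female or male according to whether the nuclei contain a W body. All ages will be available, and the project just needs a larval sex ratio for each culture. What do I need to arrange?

My male calls would all rest on an absence, so I need a stage at which females reliably show something. Size doesn't guarantee that. *Lobesia botrana* goes from a clear body in third instars to a tiny, sometimes undetectable one in fifth instars, and then to fragments in adults. I could make perfect slides and still lose females from the count.

The species list matters, then. I'd accept fifth instars of *Eupoecilia ambiguella* or *Grapholita funebrana*, which keep a large body. I can't extend that to their relatives, given that *G. molesta* has a rather small one at that stage.

For other late larvae, I'd need about 20 of each sex identified by gonads, blind counts of about 30 nuclei each, and clean separation. Without that separation, I'd attempt gonadal sexing of every animal.

Since I can choose the age, starting young is simpler. I'll request third instars, fix briefly in Carnoy, stain with 1.5% lactic acetic orcein, and score the oval nuclei alongside independently sexed controls of the same species and stage.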